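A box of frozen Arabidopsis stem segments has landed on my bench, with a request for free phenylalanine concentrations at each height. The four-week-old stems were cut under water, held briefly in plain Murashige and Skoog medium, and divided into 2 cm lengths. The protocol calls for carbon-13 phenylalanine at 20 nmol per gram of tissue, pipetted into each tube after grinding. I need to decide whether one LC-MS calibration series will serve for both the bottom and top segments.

The labeled phenylalanine goes into each tube after grinding, which makes it an internal standard. Every sample gets the same amount per gram, whatever its original height.

I would worry about position if living stems had drawn the label in through their cut ends. Then the lignifying base would probably capture much of it, and I would expect some twenty to thirty times less free label above the first 2 cm. Here the label never travels through a stem, so the base has no chance to intercept it. What I am measuring is endogenous phenylalanine, which should be fairly uniform and in the tens of nmol/g.

One calibration series will do. I'll prepare unlabeled standards bracketing that range, give them the same internal standard concentration as the extracts, and plot the unlabeled-to-labeled peak area ratio against amount. I'll read each sample from that line and divide by its fresh weight. After the usual blank and a check that a first extract falls within range, I can run the whole box.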